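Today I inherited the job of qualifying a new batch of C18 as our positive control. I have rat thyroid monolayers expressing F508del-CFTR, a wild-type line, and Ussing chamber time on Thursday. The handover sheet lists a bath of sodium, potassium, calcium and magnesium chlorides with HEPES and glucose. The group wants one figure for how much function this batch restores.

I see no phosphate on that sheet. Its absence lowers C18-rescued current while leaving wild-type about the same, so even a normalized figure could make good material look weak.

I'll swap 4.9 mM KCl for 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ in both half-chambers, at pH 7.4 and 37°C. Apical sodium stays, since phosphate won't help without it. Then I'll calculate 100 × corrected/wild-type from the CFTRinh-172-sensitive currents, listing vehicle too. This effect isn't widely confirmed, so I'll also run sister filters in the old bath.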